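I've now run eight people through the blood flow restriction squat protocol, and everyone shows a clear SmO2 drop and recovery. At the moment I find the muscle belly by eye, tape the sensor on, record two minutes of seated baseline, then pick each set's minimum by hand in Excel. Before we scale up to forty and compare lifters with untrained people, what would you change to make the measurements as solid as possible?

The biggest improvement would be measuring fat thickness under the sensor in everyone, ideally by ultrasound. Even a few millimetres can blunt the SmO2 drop, so leaner lifters could appear to desaturate more with identical physiology. Plot each person's drop against thickness within each group, include it as a covariate and recruit groups that overlap.

Do this even if your sensor gives similar drops at short and long separations, since fat can blunt both alike. Higher total haemoglobin at the longer ones is a better hint of fat in the signal, as muscle holds more blood.

I'd also tighten these:

- Place the sensor by measurement, for vastus lateralis about two thirds of the way from the anterior superior iliac spine to the lateral patella. Photograph it and add an opaque cover.
- Set the cuff to a fixed percentage of each person's arterial occlusion pressure, say 60%, keeping cuff width and measurement posture constant.
- Standardise load (typically 20 to 30% of one-repetition maximum), depth, tempo, repetitions and rest, with no hard leg training for 48 hours beforehand.
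- Allow five to ten minutes of rest before your baseline.
- Replace hand picking with a script that takes the lowest five-second average per set, since single minima catch movement artefacts. Extract desaturation slope and recovery half-time too.

If your ethics approval allows, add a five-minute full occlusion at rest and scale results between its minimum and the rebound peak. Otherwise, report absolute values alongside change from baseline.

Before scaling up, run the final protocol twice on several of your eight to see whether day-to-day error could hide the group difference. Check their existing traces for bottoming out, too, as that would make slope the better primary outcome.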